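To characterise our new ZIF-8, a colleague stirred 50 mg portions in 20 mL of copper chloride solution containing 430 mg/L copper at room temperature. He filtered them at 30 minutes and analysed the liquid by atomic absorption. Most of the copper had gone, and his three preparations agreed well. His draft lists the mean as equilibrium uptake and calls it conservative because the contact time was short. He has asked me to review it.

The result should be labelled "uptake at 30 minutes", and the word "conservative" should go. ZIF-8 can bind copper rapidly and then lose some as the solid transforms, even when sorbent is plentiful. His equilibrium value could be about 20–25% lower. Matching preparations show only that the early value is repeatable. Not every laboratory sees this decline, so he needs to test for it.

I recommend promptly filtered samples at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours. He should plot dissolved copper and look for an upturn larger than the replicate scatter. Once several late points agree, their concentration C gives q = (430 − C) × 0.020/0.050 in mg/g. Any peak should appear separately as transient uptake, and a declining curve should not be given a pseudo-second-order fit.

He should also compare diffraction patterns before and after contact, and weigh and digest the residue to balance zinc and copper. If the structure has changed, the draft should assign the plateau to the new phase.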